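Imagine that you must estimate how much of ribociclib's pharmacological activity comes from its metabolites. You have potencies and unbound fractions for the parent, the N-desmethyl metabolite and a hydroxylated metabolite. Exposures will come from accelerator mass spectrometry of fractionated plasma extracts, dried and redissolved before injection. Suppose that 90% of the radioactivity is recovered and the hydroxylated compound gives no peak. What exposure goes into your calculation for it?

Don't enter zero. Recovery counts label, and ribociclib's unstable hydroxylated metabolite can circulate without appearing in that profile. It is probably lost during preparation. It might become the N-desmethyl metabolite, inflating that term.

So split plasma containing it between one cold precipitation without evaporation and the full preparation. On the same LC-MS, compare both metabolites against parent in replicate, looking for a fall in one and a matching rise in the other. Then try freshly thawed study plasma by LC-MS. Leave its contribution unassigned until a calibrated assay with stability controls supplies an exposure.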